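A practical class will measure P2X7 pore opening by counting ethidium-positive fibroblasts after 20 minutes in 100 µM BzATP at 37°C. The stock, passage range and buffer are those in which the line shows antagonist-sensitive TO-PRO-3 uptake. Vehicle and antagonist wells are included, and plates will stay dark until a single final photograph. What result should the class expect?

Light damage from repeated imaging, a common concern with dyes, cannot build up before a single exposure.

A small probe is being used to report a large opening. Such shortcuts overstate function wherever cells can meet the lesser demand but fail the greater, and some epithelial cells do admit ethidium without a detectable large pore. That error requires the greater capacity to be in doubt. These fibroblasts, however, already admit the larger TO-PRO-3 on P2X7 activation under the same conditions. Their pore is validated, and ethidium is a reasonable reporter of it.

The class should expect many stained nuclei with BzATP, few with vehicle, and a marked reduction with antagonist. Students can use ethidium alone, set the threshold at the vehicle mean plus three standard deviations, and report the positive percentage as their measure of pore opening.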